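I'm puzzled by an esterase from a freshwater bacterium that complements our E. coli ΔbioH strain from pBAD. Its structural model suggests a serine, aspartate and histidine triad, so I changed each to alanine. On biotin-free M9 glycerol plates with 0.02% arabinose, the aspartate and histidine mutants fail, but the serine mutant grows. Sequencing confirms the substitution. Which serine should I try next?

Keep your current serine as the leading candidate, and take out the arabinose. That dose boosts expression around 50-fold, and cells require so little biotin that an enzyme missing its nucleophile can sometimes provide it.

Pour M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids and antibiotic. Make biotin-free plates with and without 0.02% arabinose, both with 0.1 U/mL avidin, plus avidin-free plates with biotin to verify viability. Streak your three mutants beside the wild type and empty vector.

Judge from the uninduced plate as long as the wild type complements and the vector stays blank. If the wild type cannot grow there, find the minimum arabinose it needs. A serine mutant that grows only when induced fits your proposed triad. If it grows uninduced too, lower expression with glucose or a lower-copy vector, rechecking the wild type, before turning to other serines.

Little is known about how often nucleophile mutants can be rescued, and instability could explain any of these defects. Finish by comparing the purified mutants with the wild type over 3 to 100 nM enzyme.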